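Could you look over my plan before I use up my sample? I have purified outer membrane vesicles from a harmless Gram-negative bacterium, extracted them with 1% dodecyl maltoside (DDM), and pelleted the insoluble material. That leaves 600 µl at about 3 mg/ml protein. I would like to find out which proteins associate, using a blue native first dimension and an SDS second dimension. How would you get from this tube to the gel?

Extracts like yours form when detergent dissolves the vesicle membrane, carrying both protein and lipid into the supernatant. That lipid is thought to explain why direct loading can produce streaks where partners should form columns of spots. Neither desalting nor further pelleting is likely to remove it, so I would wash the sample first.

Keep 200 µl as it is. Bring the other 400 µl to 4 ml with chilled native sample buffer containing 0.5% DDM. Reduce it to 400 µl in a regenerated cellulose concentrator, trying brief, cold spins at 3,000 × g with gentle mixing. Use a 100 kDa cutoff, which holds complexes without much detergent buildup. Wash half again using 0.1% DDM.

Measure protein afresh, add Coomassie G-250 at one quarter of the DDM concentration just before loading, and run matched amounts of all three. Lipid removal is unproven and experience across species is limited, so let those lanes identify the minimum treatment needed. Look for proteins lost to the filtrate and for complexes breaking up. If streaks remain, try a glycerol gradient containing detergent.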